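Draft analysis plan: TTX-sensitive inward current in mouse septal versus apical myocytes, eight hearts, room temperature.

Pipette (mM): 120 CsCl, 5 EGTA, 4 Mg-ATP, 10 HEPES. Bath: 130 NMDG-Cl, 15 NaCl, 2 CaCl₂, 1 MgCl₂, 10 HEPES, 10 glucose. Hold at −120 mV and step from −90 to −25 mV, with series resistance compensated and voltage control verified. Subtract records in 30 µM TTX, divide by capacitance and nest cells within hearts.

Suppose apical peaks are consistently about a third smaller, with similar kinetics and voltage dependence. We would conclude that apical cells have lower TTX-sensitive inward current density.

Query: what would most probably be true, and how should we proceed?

The subtraction is valid if adding TTX changes little besides sodium channel current. TTX is often supplied with citrate, which at this dose could reach a few hundred micromolar and bind some bath calcium. With no calcium channel blocker present, a changed calcium current could then enter the difference trace. However, 2 mM calcium and 1 mM magnesium greatly exceed that citrate, and HEPES limits any pH shift. L-type current is also small and comparatively slow at −25 mV and below, so a modest change in it could hardly explain a third of the fast inward peak.

The cardiac sodium channel is relatively resistant to TTX, but 30 µM should still block roughly 95% of its current. Regional differences in the unblocked remainder would be much too small to produce the result. The dose does not separate cardiac from neuronal isoforms, but the conclusion makes no such claim.

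NMDG substitution reduces the current and introduces a junction potential, while cesium and EGTA alter the intracellular environment. These conditions apply equally to both regions. Gating can drift during dialysis, but holding at −120 mV keeps availability near its maximum, and similar voltage dependence and kinetics argue against unequal drift. Verified voltage control makes a clamp artifact unlikely as well.

Capacitance includes tubular membrane, so regional differences in membrane architecture could contribute to a lower density. That would help explain the finding without invalidating it, since the claim concerns current per unit capacitance. Nesting cells within eight hearts accounts for cells sharing an animal.

Most probably, apical myocytes really do have about a third less TTX-sensitive inward current density than septal myocytes under these recording conditions. The analysis should proceed as drafted, and the stated conclusion can be reported with good confidence.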